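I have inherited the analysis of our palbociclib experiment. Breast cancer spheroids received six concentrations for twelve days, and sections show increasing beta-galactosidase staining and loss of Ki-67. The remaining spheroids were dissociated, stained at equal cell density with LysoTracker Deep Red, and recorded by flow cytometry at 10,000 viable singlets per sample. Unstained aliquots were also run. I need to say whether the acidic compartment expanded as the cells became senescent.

My first question is whether spheroid size enters this number. It would if I had total fluorescence from intact spheroids. There, Deep Red labels the living outer layers, and a few days of growth inhibition lowers the total along with ATP, even if the cells brighten slightly.

These samples were dissociated before staining, however, and each event is one viable cell. A small spheroid supplies fewer cells without making any of them dimmer. I can use the ordinary per-cell interpretation, and with senescence already supported by the sections, I expect a shift upward.

I will apply consistent gates, making sure that they include the enlarged cells. For each dose, I will subtract the matching unstained median, since senescent cells tend to autofluoresce, and divide by the corrected vehicle median. I will also inspect the histograms for a bright subpopulation and treat independent cultures as the replicates.

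If the signal rises, I will report increased acidic compartment staining per cell, consistent with lysosomal expansion during senescence. No correction for spheroid size is needed.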